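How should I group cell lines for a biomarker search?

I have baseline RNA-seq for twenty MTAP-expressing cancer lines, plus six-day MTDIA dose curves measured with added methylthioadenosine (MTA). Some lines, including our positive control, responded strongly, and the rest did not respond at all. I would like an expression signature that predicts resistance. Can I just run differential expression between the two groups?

Verify the labels first, or your signature may describe response speed. Some of your flat lines could have nanomolar IC50s by day 12, however well the control performed. Temporary compensation through increased MTAP is a possible, unproven reason.

Retest them for 12 days or more at 0, 10 and 20 µM MTA, feeding with fresh compounds every 48 hours. Count and passage every four days, normalizing passage-corrected counts to the appropriate MTA-only control. Timing varies between models, so wait for IC50s to settle. Only persistently flat lines belong in your resistant group.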